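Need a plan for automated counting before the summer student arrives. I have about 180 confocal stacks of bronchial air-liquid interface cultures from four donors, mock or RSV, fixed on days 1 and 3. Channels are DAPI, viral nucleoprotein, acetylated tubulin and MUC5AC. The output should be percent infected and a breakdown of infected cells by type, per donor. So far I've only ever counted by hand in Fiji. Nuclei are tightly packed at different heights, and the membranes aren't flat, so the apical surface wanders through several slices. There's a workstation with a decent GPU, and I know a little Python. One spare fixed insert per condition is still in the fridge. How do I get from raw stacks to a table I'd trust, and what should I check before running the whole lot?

I'd segment nuclei in 3D with Cellpose, classify each cell from its surrounding signal, and validate against hand counts. The hard part is linking apical markers to the right nucleus, so test that first.

Start with about eight stacks spanning donors, days and conditions. Read them into Python with their voxel sizes and give Cellpose the correct anisotropy. Compare true 3D mode with stitching 2D masks, which often does better with coarse z steps. Inspect side views in napari, and fine-tune on corrected slices if nuclei merge.

Next, fit a smooth apical surface to each stack using the combined channels, and measure depth from that. Measure nucleoprotein in a 1 to 2 µm shell around each nucleus, since RSV is cytoplasmic. Extend the upper nuclei's territories to the surface for tubulin and MUC5AC, keeping basal nuclei out so they don't inherit the cilia above them. Set infection thresholds from each donor's mocks, for example at the 99.5th percentile, provided acquisition settings match. Keep unclassified and double-positive categories, because infected cells can lose cilia and secreted mucus misleads.

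Use the spare inserts to test those assignments. Stain with the same panel plus a boundary marker such as phalloidin or E-cadherin if you can separate a fifth channel, or swap out one cell type marker on each half. If assignment proves poor, report the infected apical area overlapping each marker, or hand-classify the automatically detected infected cells.

Before the full run, count crops blind from about ten fresh stacks, including heavily infected ones. I'd want totals within about 10%, around 90% agreement on infected cell types, near-zero positives in mocks, and no errors that track with day or donor.

Then freeze the settings and save one row per cell, plus an overlay per stack for the student to review. Pool fields within inserts, then summarise by donor and day, so your n is four. State whether the denominator includes basal cells.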